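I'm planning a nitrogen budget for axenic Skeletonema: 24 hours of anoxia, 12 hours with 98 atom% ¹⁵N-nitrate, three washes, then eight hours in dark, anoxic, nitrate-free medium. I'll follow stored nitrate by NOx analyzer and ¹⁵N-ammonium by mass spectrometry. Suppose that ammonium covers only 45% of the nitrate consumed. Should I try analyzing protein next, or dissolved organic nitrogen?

Notice that the two sides of your budget count different things: all the atoms going in, but only the tagged ones coming out. Such accounts balance only if the source is fully tagged. Any older material in it is spent without being credited to a product.

Your older material is nitrate that outlasts starvation. Some diatoms need more than two days to exhaust it, and washing can't reach it, so your schedule can leave the store only about half labeled. You could be searching protein for nitrogen that is sitting in the medium as ¹⁴N-ammonium.

Your next analysis should therefore be of the starting store. Freeze at least three washed samples at time zero, extract by repeated freezing and thawing, and measure f, the ratio of ¹⁵N-nitrate to total nitrate. Divide your yield by it: with f at 0.5, 45% becomes 90%. Pursue organic nitrogen only if corrected ammonium, nitrite and gas together still fall short.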